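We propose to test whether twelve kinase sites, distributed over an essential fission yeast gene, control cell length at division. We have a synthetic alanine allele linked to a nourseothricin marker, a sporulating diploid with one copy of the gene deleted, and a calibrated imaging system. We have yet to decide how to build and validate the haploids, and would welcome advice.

Review: Integration in that diploid would put many separate edits alongside an unedited homologue. A cell with both versions can end up with a patchwork, probably through recombination or repair. This happens in budding yeast, and I would suspect it here. Your remaining good copy could give back kinase sites, making lengths look more normal and hiding real regulation.

Integrate and sporulate by all means, but state that an allele can replace the deletion, pass junction PCR and still lack substitutions. Commit to sequencing the entire gene from haploids of several independent transformants before interpreting growth or length. Twelve clean alanine codons would settle the matter for each strain. For persistent reversion, budding yeast workers use a centromeric plasmid. Those vectors don't behave as centromeric plasmids in your organism, so plan on a fission yeast episomal vector in the deletion background, resequenced and compared with wild type on that vector.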